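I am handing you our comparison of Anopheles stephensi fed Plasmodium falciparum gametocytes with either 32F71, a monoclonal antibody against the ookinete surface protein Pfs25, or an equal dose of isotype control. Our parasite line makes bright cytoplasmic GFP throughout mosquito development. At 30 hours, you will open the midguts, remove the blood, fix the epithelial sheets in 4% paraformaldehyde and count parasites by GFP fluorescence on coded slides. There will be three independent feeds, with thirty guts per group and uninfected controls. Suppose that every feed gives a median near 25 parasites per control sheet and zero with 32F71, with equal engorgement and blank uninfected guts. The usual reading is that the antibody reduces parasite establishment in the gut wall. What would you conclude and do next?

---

Let's ask how we could see empty sheets if the antibody did nothing to establishment. My first worry with an antibody against a surface protein is that it hides the parasite from the detection reagent. But we are counting cytoplasmic GFP, which the parasite makes itself, and an antibody bound outside has no plausible way to mask it. Fixation can dim GFP, but both groups get the same fixative, and the controls remain easy to count.

Could the treated mosquitoes simply have swallowed fewer gametocytes? Equal engorgement argues against that, and the isotype control covers the general effects of adding immunoglobulin. Could the control spots be gut autofluorescence? Then the uninfected guts would have them too. Coded slides deal with counting bias, and one bad batch of mosquitoes would not reproduce a fall from 25 to zero in three independent feeds.

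What if treated parasites enter the wall, die and leak their GFP? That could look exactly like a failure to enter, and this design cannot separate the two. However, a parasite killed on arrival has also failed to establish, so the reading survives as long as we do not name the step that was blocked. Likewise, a few control ookinetes might only be clinging to the luminal surface, but that is unlikely to account for the whole count after the blood is removed.

Timing deserves a moment. From what I know of P. falciparum, invasion is well under way by 30 hours, though it need not be finished. A delay is therefore possible, but it would have to hold back nearly every parasite in most guts, and late ookinetes face continuing digestion of the meal. Antibodies to Pfs25 are also known to block mosquito infection, so a harmless delay is a poor competitor.

I would conclude with high confidence that 32F71 strongly reduces parasite establishment in the gut wall at 30 hours. I would run the comparison as designed and, given those numbers, report the counts and the proportion of infected guts for each feed, with no added controls.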